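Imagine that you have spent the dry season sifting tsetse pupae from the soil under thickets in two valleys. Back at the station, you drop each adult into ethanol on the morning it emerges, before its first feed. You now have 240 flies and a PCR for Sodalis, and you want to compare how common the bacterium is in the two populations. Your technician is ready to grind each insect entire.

Go ahead and use the whole fly. You will remember that we take only the head and proboscis when surveying trapped adults for trypanosomes, because DNA from an infected meal can apparently sit in the abdomen for about eight days and pass for infection. But your flies have never fed. There is no meal to mislead you, and the Sodalis you find came from their mothers. Extract everything, run the haemolysin PCR with your normal controls, check negatives by qPCR, and compare the two valleys.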